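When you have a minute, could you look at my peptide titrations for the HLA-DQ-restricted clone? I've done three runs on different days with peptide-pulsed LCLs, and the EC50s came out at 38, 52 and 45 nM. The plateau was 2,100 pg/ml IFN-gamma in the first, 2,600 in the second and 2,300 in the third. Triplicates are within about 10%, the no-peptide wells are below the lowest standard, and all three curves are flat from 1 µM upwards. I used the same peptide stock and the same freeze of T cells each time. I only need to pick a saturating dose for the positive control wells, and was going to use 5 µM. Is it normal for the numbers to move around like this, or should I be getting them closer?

Yes, that's normal, and your runs agree very well. EC50s of 38 to 52 nM span only about 1.4-fold, and twofold differences between days are common in T cell assays. The plateaus are within about 12% of their mean, which is easily explained by small differences in cell counts, recovery after thawing and ELISA development. With tight triplicates and clean backgrounds, there's nothing to fix.

Go ahead with 5 µM. It's about 100 times your EC50 and five times the concentration at which all three curves flatten, so small pipetting errors won't affect the positive control. Keep the pulsing time and cell numbers as they were in the titrations, and freeze the peptide in single-use aliquots if you haven't already.

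Since the absolute IFN-gamma will move a little each time, include that control on every plate and express responses as a percentage of it when comparing days.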